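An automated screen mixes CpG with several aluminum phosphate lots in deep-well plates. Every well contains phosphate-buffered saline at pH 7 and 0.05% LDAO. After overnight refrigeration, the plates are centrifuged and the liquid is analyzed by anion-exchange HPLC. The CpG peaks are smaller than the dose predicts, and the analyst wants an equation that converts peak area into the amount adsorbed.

Start with a mass balance. Calibrated peak area gives dissolved CpG, S = T − B − P, where T is the total, B is adsorbed and P is otherwise lost. Thus T − S equals B only when P is zero.

Here P may be substantial. Even in clear, neutral saline, 0.05% LDAO can remove CpG, apparently by precipitation. Since negatively charged aluminum phosphate should bind little, suspect P first.

An aluminum-free well suffers its own loss, giving C = T − P₀. Therefore:

1 − S/C = (B + P − P₀)/(T − P₀).

The losses need not cancel, so this can fall above or below B/T.

To measure P₀, process aluminum-free wells with zero, carryover and full-strength LDAO. The detergent-free well supplies T, and recovery is C/T. Use 1 − S/C only where recovery equals one within replicate error. Otherwise, reduce LDAO and repeat.

Precipitation at neutral pH is inferred, and laboratories report mixed results, so include these wells for each buffer you screen.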